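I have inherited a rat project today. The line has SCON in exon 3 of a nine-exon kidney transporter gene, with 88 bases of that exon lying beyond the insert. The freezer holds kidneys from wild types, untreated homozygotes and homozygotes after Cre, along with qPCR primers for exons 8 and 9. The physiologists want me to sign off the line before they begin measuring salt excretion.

What I most need to know is whether those 88 bases, which I will call B, reach the mature message. Cre removes the cassette's branch point but leaves its donor, which could join exon 4 directly. That can remove B from some transcripts even without Cre, and from essentially all afterwards. The existing primers would count them anyway. Experience with artificial introns is mixed, and nobody knows how common this is, so I must look in these rats.

1. I will check the frame first. Since 88 is not a multiple of three, skipping shifts it, but I still need to find an early stop in the predicted message. An in-frame loss could leave a working transporter and would call for a different site.
2. I will run RT-PCR on all three groups, from exon 2 to exons 4, 5 and 6, since one pair might miss a minor isoform. Skipping shortens the wild-type product by 88 bases. Retention adds 189 before Cre or 55 afterwards. Finding the remnant would not exclude skipping, and a primer inside B cannot reveal it.
3. I will sequence weak bands as well. A full-length product shows only that some normal message exists, while extra bands also present in wild type are probably native isoforms.
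4. I will look for rare retention using a cassette primer, a synthetic positive template and controls lacking reverse transcriptase. A product connecting the cassette only to B might be excised RNA.
5. For the key measurement, I will quantify the junction of B with exon 4 alongside the distant junction, each as 100 × 2^(−ΔΔCt) percent of wild type. A lower B value points to skipping.

A shortfall before Cre would suggest partial impairment, so the physiologists need both wild-type and Cre-negative controls. After Cre, leftover distant signal can fit a null if B is gone and the frame is shifted. I will seek confirmation by western blot.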